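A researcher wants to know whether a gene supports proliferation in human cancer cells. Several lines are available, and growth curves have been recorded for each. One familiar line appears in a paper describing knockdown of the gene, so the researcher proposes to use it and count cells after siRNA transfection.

Question 1. What must be established before starting?

The line must clearly express the gene. Published relative qPCR can hide a negligible baseline, and silencing then probably yields nothing or off-target effects.

Question 2. How can existing data help?

Using controls from several unrelated RNA-seq studies, calculate 1,000,000 × gene value / protein-coding total, checking that TBP is well detected.

Question 3. What if every value is below one?

The gene is probably unexpressed, despite the paper. Choose an expressing line, unless the researcher's own stock shows convincing expression under assay conditions.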